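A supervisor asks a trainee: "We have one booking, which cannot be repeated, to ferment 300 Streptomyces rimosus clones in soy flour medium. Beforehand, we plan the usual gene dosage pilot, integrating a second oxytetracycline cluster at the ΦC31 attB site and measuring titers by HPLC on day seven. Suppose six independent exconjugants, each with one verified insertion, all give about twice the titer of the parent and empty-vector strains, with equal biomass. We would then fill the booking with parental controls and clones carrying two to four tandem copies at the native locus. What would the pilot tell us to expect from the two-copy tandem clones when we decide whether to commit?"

The pilot would establish that an extra cluster at attB doubles the titer. The empty vector accounts for the backbone and disruption of the integration site, equal biomass excludes a simple growth effect, and six verified exconjugants make a chance high-producing mutant implausible. Precursor supply and self-resistance can evidently support twice the parental output under those conditions.

The pilot strains and two-copy tandem clones would share a copy number, but their second copies would occupy different places. The ΦC31 site lies in the central region of the linear chromosome, whereas the oxytetracycline cluster, from recollection, lies in an arm. Position can affect expression through neighbouring transcription, chromosome folding and greater dosage near the origin during replication. All six exconjugants share one site, so their agreement cannot test this, and the empty vector has no cluster with which to reveal it.

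A doubling is just what two equally active copies would give, which makes simple dosage the most economical reading. Yet titer need not be proportional to expression. A more active copy at attB, combined with diminishing returns in production, could give the same result while a native duplicate added considerably less. Results on whether relocation itself raises titer are mixed across laboratories.

The arrangement also differs. Tandem clusters form long adjacent repeats that can recombine back to one copy, and any cost of production would favour those revertants during seed growth. A short culture may lose little, but the stable attB insertion provides no estimate of that loss. These uncertainties would be tolerable for a repeatable run. Here every experimental clone in the only booking would share the untested design, and those clones must be built beforehand anyway.

The pilot therefore makes an increase likely, but leaves a real risk that two-copy tandems fall short of double. Commitment should wait until a few independent two-copy tandem clones have been run beside the parent and attB strains in soy flour medium, using the intended seed schedule, with titer and retained copy number measured on day seven.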